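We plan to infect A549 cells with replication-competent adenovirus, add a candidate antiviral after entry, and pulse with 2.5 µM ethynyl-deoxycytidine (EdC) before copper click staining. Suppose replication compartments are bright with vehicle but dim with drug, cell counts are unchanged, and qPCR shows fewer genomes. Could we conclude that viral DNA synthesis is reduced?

Reading dimness as reduced synthesis assumes that the cells can process the tracer, since a line that can't will look dark even during vigorous replication. This happens with EdC and adenovirus in HEK293 and HER911, probably because their kinases activate it poorly.

For that to mislead you, though, your host would have to be one that doesn't use EdC. A549 cells label adenoviral DNA well at 2.5 µM, as your bright vehicle controls would confirm.

So yes, with qPCR agreeing, you could conclude that treatment reduces viral DNA synthesis, although not which step it targets. Go ahead with EdC and your usual azide stain, and compare compartment intensities as planned.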